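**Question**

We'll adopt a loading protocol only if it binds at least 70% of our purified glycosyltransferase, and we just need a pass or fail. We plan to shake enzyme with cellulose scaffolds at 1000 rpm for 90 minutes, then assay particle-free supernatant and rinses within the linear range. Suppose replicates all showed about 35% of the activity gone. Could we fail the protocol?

**Best answer**

A saturated assay could hide depletion, but you're working in the linear range. More interesting is that you attribute a whole loss to one cause, which overcounts whenever something else contributes. Here something may: shaking with scaffolds can inactivate enzyme that stays dissolved, even if it's stable when shaken alone. That can double the apparent yield, which is why reported yields and effectiveness should come from a protein balance.

Consider the direction, though. Inactivation only adds to the loss, making 35% a ceiling on binding. With 65% of the activity still in the liquid, 70% of the enzyme cannot be on the scaffold. Protein measurements couldn't change your decision, so run the activity assays as planned and, on that result, fail the protocol.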